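Normal macrophage numbers in a mutant mouse's inflamed abdomen might persuade you that its cells migrate normally. Yet those cells can move poorly when tested directly. They possibly both arrive and leave more slowly, keeping the total unchanged, so it pays to measure exit over a short interval.

Likewise, a tagged protein sent into plant peroxisomes, which are small organelles, can be barely detectable there, as though import had failed. Its RNA cargo nevertheless accumulates inside. The protein may be degraded or exported after making its delivery.

In both cases, counting the occupants gives a poor account of the traffic.

**Exercise**

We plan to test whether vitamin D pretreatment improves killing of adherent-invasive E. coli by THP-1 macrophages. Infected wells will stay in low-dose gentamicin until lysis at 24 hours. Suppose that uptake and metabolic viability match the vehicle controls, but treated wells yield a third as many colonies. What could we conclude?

**Solution**

This design also counts occupants, so a change in departures could pass for something else. The macrophage corresponds to the abdomen or organelle, and bacteria that leave it alive die unseen in gentamicin. If treatment encourages exit, we would credit macrophages with the antibiotic's work. Normal bulk viability can conceal individual dying cells that eject bacteria. We could conclude only that fewer live bacteria remain inside.

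To go further, give separate wells in both groups two antibiotic-free hours at several times. Wash twice beforehand, plating the last wash, and afterwards plate the whole supernatant (S) and lysate (L). Watch for division in this medium by microscopy, which catches growth that optical density misses, and shorten the interval if it occurs. Compare S/(S+L). Low, similar release would support improved clearance, whereas higher release with treatment would leave that claim unproven.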